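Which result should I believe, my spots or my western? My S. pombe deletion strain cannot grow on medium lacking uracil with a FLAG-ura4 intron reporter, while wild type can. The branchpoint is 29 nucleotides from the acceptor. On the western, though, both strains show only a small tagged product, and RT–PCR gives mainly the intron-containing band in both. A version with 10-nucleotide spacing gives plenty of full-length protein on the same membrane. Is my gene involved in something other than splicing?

Make a reporter between your two in strength, and use that for the western and RT–PCR. Keep the 29-nucleotide version for spotting.

Your results are compatible. Wild type can live on an amount of Ura4 that your antibody misses, and the deletion may fall below even that. The small product indicates that the reporter is expressed, and the 10-nucleotide lane shows that the blot works. You are comparing two amounts under the detection limit, which cannot tell you whether they are equal.

Try roughly 15, 19 and 23 nucleotides, checking that you have not created an earlier acceptor, which would be used preferentially. The best distance depends on the intron, so run every version in both strains on plates, gels and blots. Pick the one where wild type has an obvious spliced product and the deletion has clearly less.

Don't reject it because both strains grow without uracil. That is normal for a good blotting construct, and 5-FOA plates may still separate them. Put the full series in one figure so that readers can see how the assays relate.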